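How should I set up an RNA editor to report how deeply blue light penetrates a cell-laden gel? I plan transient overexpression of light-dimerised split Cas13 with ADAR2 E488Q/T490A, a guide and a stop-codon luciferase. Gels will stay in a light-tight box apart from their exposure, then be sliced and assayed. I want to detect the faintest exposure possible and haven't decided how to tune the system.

Most people would worry about room light, but your box covers that. Look instead at the plentiful protein you expect to stay inactive. Weakening an interaction leaves a remainder that high concentrations can expose. A plant receptor redesigned for another chemical still responds to large doses of its old hormone, probably through residual affinity.

Your unrecruited deaminase can likewise still find RNA, so deep slices could appear illuminated and faint real responses would be buried.

Overexpressed hyperactive ADAR2 restores stop-codon reporters guide-free. It sets most of the dark level, with the guide adding little, and E488Q/T490A elevates both signal and leak. Before shortening guides, compare wild-type and hyperactive variants at matched expression, including no-guide controls. Pick the best light-to-dark ratio with sufficient signal, and judge each depth against an unlit gel containing the complete editor.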